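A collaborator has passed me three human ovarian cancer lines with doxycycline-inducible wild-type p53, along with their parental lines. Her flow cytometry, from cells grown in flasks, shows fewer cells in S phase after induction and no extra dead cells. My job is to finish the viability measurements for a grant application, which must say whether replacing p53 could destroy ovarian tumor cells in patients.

Everything so far comes from plastic, which could be deciding the answer. Mouse lung tumor cells can respond to p53 with arrest alone in a dish, yet also die in Matrigel and in tumors. That isn't a uniform finding among laboratories, and ovarian cells may differ, so I must compare formats myself.

I'll base the death assay on colonies grown for 48 hours in 3:2 Matrigel and medium, sparse enough to stay separate. These and matching monolayers will get doxycycline or vehicle, with parental cells controlling for the drug itself.

Taking 72 hours as my first time point, I'll add calcein AM and ethidium homodimer directly, as dissolving gels might lose dead cells. Optical sections will give me dead / (live + dead). Extra wells will supply cleaved caspase-3 and EdU readings.

To claim apoptosis, I need both death markers above vehicle in that format, and not solely in large colony centers. The application will show 2D and 3D separately and propose xenograft TUNEL and Ki67 staining before claiming anything about patients.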